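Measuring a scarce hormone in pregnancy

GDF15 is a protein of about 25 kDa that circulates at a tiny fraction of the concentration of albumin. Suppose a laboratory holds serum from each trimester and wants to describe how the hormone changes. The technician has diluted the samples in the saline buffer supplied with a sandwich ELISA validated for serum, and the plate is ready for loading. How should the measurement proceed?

The technician should keep the supplied buffer and run the assay as directed.

A saline diluent causes trouble when small proteins are prepared for mass spectrometry by precipitating albumin with acetonitrile. With plain water and about 60% solvent, the small targets can remain dissolved. Added salt makes them precipitate at lower percentages, so they are discarded with the albumin. That loss requires the organic solvent, and an ELISA uses none. Antibodies hold the hormone while albumin is washed away, and buffered saline supports their binding.

Load standards, controls and samples in duplicate, and follow the specified incubations and washes. Fit the standard curve, usually with a four-parameter logistic model, and multiply each interpolated concentration by its dilution factor. Because GDF15 rises greatly in pregnancy, some samples may exceed the top standard. Repeat these at a higher dilution in the same buffer, and confirm that two dilutions give similar corrected values. The results can then be compared across trimesters without any depletion step.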